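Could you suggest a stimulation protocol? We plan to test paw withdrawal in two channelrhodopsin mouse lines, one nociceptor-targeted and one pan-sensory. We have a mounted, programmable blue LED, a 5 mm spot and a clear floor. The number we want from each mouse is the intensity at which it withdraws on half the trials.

Comparing two groups through one kind of stimulus can conceal differences that depend on how the stimulus unfolds. These lines, for instance, can look similar under brief flashes yet differ sharply in the timing and consistency of withdrawal when light rises slowly. That matters if you are claiming that their responses are alike overall. You want a threshold, however, and square pulses are an appropriate way to measure one.

Use 100 ms pulses, five at each of five intensities, keeping the spot size fixed. Start low, since thresholds with your spot can fall below 0.5 mW/mm². Plot the fraction of withdrawals against intensity, and read off each mouse's 50% point.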